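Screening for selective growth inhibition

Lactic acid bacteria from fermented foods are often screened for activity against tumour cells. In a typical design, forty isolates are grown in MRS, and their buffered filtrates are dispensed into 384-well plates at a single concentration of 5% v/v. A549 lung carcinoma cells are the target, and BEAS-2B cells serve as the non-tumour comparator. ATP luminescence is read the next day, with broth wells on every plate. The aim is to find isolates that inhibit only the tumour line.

Every filtrate reading combines the effect of bacterial products with that of the broth, and cell lines can differ tenfold in broth tolerance. Approximately 3% MRS can halve a 24-hour MTT signal in BEAS-2B, whereas H69 cholangiocytes need nearer 30%. At 5%, the comparator may thus be badly injured in every well. Setting broth controls to 100% conceals this injury and can make a filtrate appear to spare healthy cells.

These guide values have a narrow basis and may shift with an ATP readout, so establish the screening concentration on the luminometer itself.

1. Dilute sterile, pH-matched MRS twofold from 4% through 0.0625%, and apply it to both lines at the screen's density and duration.
2. Express luminescence as 100 × (broth − blank)/(untreated − blank).
3. Identify each line's highest concentration retaining about 90%, and screen at or below the lower of the two.
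4. Divide filtrate viability by matched broth viability, then compare these ratios between lines.

Retest hits as dilution series. Where filtrate and broth curves overlap, no bacterial inhibition has been demonstrated.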